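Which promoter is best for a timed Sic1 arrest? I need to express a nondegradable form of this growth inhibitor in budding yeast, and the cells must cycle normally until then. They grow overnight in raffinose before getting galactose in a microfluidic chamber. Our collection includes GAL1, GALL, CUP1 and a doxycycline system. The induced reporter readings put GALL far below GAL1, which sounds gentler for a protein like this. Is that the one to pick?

Start with one integrated copy of full-length GAL1. Induced brightness does not tell you how well a promoter shuts off. GALL is around fifty times weaker in galactose, yet has clear basal activity in raffinose, where GAL1 is very tight. The likely reason is that Gal80 needs two neighboring Gal4 sites for full repression, and the truncation removes one. Copper and doxycycline systems tend to leak more still, although rankings can shift with strain and construct.

To check yours, have each promoter drive the same fluorescent protein, without a degron, from a verified single copy. Measure at steady state in your overnight raffinose medium, since glucose would cover up GALL's leak. Calculate (uninduced signal − background)/(fully induced GAL1 signal − background), taking each background from reporter-free cells in the matching medium. Pick the lowest value among promoters that induce quickly, strongly and evenly enough.

Keep the final strain on glucose. Count arrested cells after the raffinose growth and in an uninduced chamber at the end. If there are too many, shorten the time in raffinose.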